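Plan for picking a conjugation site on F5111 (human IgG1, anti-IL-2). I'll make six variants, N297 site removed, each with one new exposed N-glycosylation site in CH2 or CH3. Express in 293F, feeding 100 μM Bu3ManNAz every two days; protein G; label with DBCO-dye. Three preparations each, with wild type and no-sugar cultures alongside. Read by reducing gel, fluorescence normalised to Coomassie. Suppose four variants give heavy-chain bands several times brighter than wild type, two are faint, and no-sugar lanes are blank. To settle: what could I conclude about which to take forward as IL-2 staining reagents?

Bu3ManNAz is converted to azido sialic acid, so labelling requires a site to be glycosylated, sialylated and accessible to the dye. The native N297 glycan lies between the CH2 domains and is poorly sialylated, making weak wild-type labelling expected. Exposed glycans can be processed more fully. Blank no-sugar lanes exclude appreciable azide-independent dye attachment, and Coomassie normalisation accounts for loading. Any effect of the glycans on Coomassie staining should be far smaller than a severalfold difference.

The main remaining question is whether the modifications weaken IL-2 binding. To change the selection, they would have to obstruct the binding site or substantially disrupt the antibody. However, IL-2 binds the Fab variable domains, which fold independently and are separated from CH2 and CH3 by the constant Fab domains and a flexible hinge. Removing N297 glycosylation reduces Fc receptor binding and somewhat lowers CH2 stability, but ordinarily leaves antigen binding intact. Reduced Fc receptor binding is useful for staining. Loss of IL-2 recognition is therefore unlikely.

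A particular variant could also aggregate, which a reducing gel would hide. A single surface glycan is usually well tolerated, and recovery on protein G argues against gross Fc misfolding, so this is more likely to separate otherwise similar candidates than to overturn the screen.

The four bright variants are the ones to take forward, since they carry several times more azide-dependent dye per heavy chain than wild type. The two faint variants can be dropped, although the gel does not distinguish poor site occupancy from poor sialylation or access. Among the four, the best choice is the one combining brightness with good yield and a monomeric size-exclusion profile. They should retain IL-2 binding, and a routine titration on IL-2-positive and negative samples will confirm this and set the staining concentration.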